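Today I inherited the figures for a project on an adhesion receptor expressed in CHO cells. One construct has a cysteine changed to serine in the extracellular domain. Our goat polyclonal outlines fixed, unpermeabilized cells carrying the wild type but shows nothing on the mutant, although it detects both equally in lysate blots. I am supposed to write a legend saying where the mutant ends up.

I can't write "retained intracellularly" yet. A reshaped receptor could sit on the surface unrecognized, even by a polyclonal, and still blot once unfolded. That concern comes from limited autotransporter evidence, but I can test it here.

I'll treat live cells with protease under conditions that remove surface wild type and spare a protease-sensitive internal control, stop digestion, and blot beside untreated cells. The goat antibody will work on those denatured samples. Loss of the mutant band means exposure. If it survives, I'll check digestion after permeabilization, surface tag staining and shedding before claiming retention.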